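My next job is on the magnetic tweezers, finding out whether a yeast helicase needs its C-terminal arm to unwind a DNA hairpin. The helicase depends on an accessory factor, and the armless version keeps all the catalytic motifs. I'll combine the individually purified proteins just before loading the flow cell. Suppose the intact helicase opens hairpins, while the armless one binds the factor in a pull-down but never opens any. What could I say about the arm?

I couldn't yet call it essential. Watching more hairpins would only resample the same preparation, and neither control shows that the armless protein is functional when made alone. The known case is another enzyme, ExoS, whose tailless catalytic domain binds 14-3-3β yet is inactive after mixing and active after co-expression.

So I'll co-express and co-purify the armless helicase and factor, then compare unwinding against the mixture, with strain, induction, helicase concentration and factor excess matched. A co-expressed ATPase-dead mutant will check for contaminating activity. Those cultures go in before I book the tweezers.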